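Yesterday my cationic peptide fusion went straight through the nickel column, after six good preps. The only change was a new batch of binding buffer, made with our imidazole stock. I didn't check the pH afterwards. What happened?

The new buffer is almost certainly responsible, most likely through its pH. Keep the flow-through cold, because your protein is probably recoverable.

1. The pH may be off. A stock made from imidazole hydrochloride, or overtitrated with acid, can pull it down, and binding weakens below about 7 as the tag becomes protonated. Unadjusted free base pushes it up instead, which is usually tolerated but can aggregate a cationic fusion. Measure both buffer and stock.
2. There may be too much imidazole. If the pH is fine, check the stock label and your dilution. You want 10 to 20 mM, and a tenfold slip gives you elution buffer.
3. Something else may have gone wrong in the recipe. Missing salt lets cationic peptides complex with nucleic acids, while stray EDTA strips the nickel. Check conductivity, and recharge the column if it has turned white.

Remake the buffer with fresh imidazole and your usual salt, adjusting to pH 7.5 to 8.0 after everything is added. Dialyse the flow-through into it, spin out any precipitate and reload on the re-equilibrated column. If only the pH was wrong, simply correct it with 1 M Tris pH 8.0 for an acidic sample, or dialyse an alkaline one.

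If it still runs through, try a little on fresh resin and check the tag by anti-His blot.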